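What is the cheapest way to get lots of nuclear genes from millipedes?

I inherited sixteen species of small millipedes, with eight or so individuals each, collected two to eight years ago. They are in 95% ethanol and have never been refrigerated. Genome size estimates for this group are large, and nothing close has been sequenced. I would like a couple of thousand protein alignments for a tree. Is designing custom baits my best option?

Extract RNA from a few of those animals, including the oldest, before paying for baits. People tend to write off unrefrigerated specimens, yet ethanol dehydration probably protects enough RNA for assembly. With spiders you can plan on a few thousand common orthologs and close to 90% of BUSCOs, whereas baits restrict you to the targets you can design. Millipedes are an extrapolation, so let your first libraries decide.

Save a voucher per species. Blot one whole animal, grind it over liquid nitrogen, and use 900 µl of TRIzol with 8 µl of glycogen. Check fragment sizes on a Pico chip, and replace poor extracts from your spares. Low-input cDNA amplification then supplies material for Nextera XT. Use a two-sided bead cleanup for 500–700 bp and order 250 bp paired-end reads.

Assemble with Trinity, cluster at 90% identity in CD-HIT, remove contaminants, and tally complete and fragmented BUSCOs separately. Search predicted proteins against arthropod OrthoDB groups using HaMStR at an E-value below 1e-20. Keep alignments of at least 200 amino acids with no more than 50% missing data.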